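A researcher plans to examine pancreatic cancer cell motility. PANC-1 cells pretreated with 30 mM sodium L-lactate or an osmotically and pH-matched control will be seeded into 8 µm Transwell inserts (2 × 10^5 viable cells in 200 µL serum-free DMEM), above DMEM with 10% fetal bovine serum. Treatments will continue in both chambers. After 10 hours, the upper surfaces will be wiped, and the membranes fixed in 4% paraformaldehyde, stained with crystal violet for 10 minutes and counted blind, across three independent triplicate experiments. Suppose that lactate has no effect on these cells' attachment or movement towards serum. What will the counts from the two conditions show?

A Transwell assay counts cells that attach to the membrane, move through its pores towards serum and remain on the underside. Wiping removes those that have not crossed, and crystal violet makes the rest visible. The count therefore depends on the number of viable cells seeded, their attachment and movement, and any division or death during the assay.

Equal viable numbers are seeded here, and the control matches osmolarity and pH. Lactate is present in both chambers, so it adds no gradient. It could conceivably alter the count by affecting proliferation, but PANC-1 cells take roughly two days to double. Ten hours allows at most about 15% growth at that rate, and any difference between conditions would be only part of this, within ordinary Transwell variation. These cells should also tolerate pH-matched lactate over that period.

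Both conditions will show migrated cells in similar numbers. The lactate-to-control ratio should be close to 1, with some scatter but no consistent difference across the three experiments.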